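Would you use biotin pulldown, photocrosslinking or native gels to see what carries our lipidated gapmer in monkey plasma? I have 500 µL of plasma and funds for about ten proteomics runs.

I'd use biotin pulldown for the proteomics, with native gels as a cheap cross-check, since washing loses weak carriers such as albumin.

Put biotin at the end opposite the lipid. Incubate about 1 µM oligo in 40 µL plasma for 30 minutes at 37°C, capture on magnetic streptavidin beads, and wash briefly, cold and without detergent. Run triplicates of lipidated gapmer, lipid-free gapmer and beads alone, plus one input sample. Keep hits shared by both gapmers, since phosphorothioate binders such as histidine-rich glycoprotein may be carriers too.

That leaves over 100 µL for gels. Compare fluorescent oligo in plasma, purified albumin and lipoproteins, using size exclusion instead if bands smear, though an albumin-sized peak could be another protein. Search against the macaque database, rank hits by plasma concentration divided by Kd where you can measure it, and confirm by depletion.

Photocrosslinking is the better choice if complexes won't survive washing, but it needs a new probe that may bind differently.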